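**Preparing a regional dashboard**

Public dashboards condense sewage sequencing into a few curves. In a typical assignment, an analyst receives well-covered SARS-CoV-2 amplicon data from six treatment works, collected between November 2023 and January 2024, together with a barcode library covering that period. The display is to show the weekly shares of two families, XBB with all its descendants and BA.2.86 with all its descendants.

Match the analysis to the distance between the reported groups. Single barcodes can misdivide a parent and its child, because extra mutations in circulating genomes rival the few that separate them. Such splits warrant fitting tree-derived haplotypes with WEPP before summing.

These two families differ at dozens of positions, so abundance misassigned to a close neighbor generally stays within the correct curve. Standard barcode deconvolution is therefore appropriate. Run Freyja on each sample, confirm coverage of the distinguishing sites, and total the estimates by family, counting aliases such as EG.5 under XBB and JN.1 under BA.2.86.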